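ER-phagy is often measured by tagging an ER protein with GFP and blotting for the free GFP released in the vacuole. Ranking DTT against nitrogen starvation this way is unsafe, because release requires both delivery and proteolysis. In fission yeast, DTT can give less cleavage yet more autophagosomes containing membrane cargo, although this reversal rests on one comparison with unmatched strains and timing.

To compare cargo capture by macroautophagy in fission yeast, use electron microscopy of fusion-defective fsc1Δ cells. Start with 12 hours of 10 mM DTT or nitrogen starvation. Harvest 50 OD600 units, fix with 1% glutaraldehyde and 4% potassium permanganate, dehydrate in graded ethanol, embed in Spurr's resin and section. Count double rings, meaning autophagosomes enclosing a membrane ring presumed to be ER, in more than 50 autophagosome-containing cells per sample. This removes the dependence on proteolysis, though neither assay's ranking is established as correct. Deleting yep1 markedly lowers double rings, but that alone does not establish specificity: Yep1's selectivity is disputed, and its loss may reduce autophagosomes overall. Count ordinary autophagosomes too.

In budding yeast, 8 mM DTT blocks vacuolar protease activity, and partial inhibition is a possible explanation for the fission yeast reversal. Alternatively, DTT may slow autophagosome fusion with the vacuole. Low cleavage would then reflect low delivery, and capture counts would overstate completed ER-phagy. Imaging vacuolar delivery is informative under either explanation.

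To check your system, image and blot the same wild-type ER reporter cultures at 12 and 24 hours under both treatments, marking vacuoles with Cpy1-mCherry. Equal or greater vacuolar signal with less cleavage under DTT points to impaired proteolysis, whereas a drop in both should be reported as lower delivery.

The reversal is known only in Schizosaccharomyces pombe with 10 mM DTT, so treat cleavage rankings at other doses or with other stressors as unverified. Cleavage still detects severe ER-phagy defects in fission yeast when genotypes are compared within either treatment.

In budding yeast, autophagosome counts would underestimate DTT-induced ER-phagy. There, DTT drives ER whorls directly into the vacuole without needing Atg1, Atg7, Atg8 or Atg16, whereas starvation-induced turnover requires Atg7. In that species, prioritize vacuolar delivery by fluorescence or electron microscopy, and do not demand Atg dependence under DTT.

By default, keep cleavage for comparisons within a treatment in fission yeast. Between DTT and starvation, run the matched imaging and blots, and try ranking by vacuolar delivery first, adding double-ring counts to measure capture in fission yeast only.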